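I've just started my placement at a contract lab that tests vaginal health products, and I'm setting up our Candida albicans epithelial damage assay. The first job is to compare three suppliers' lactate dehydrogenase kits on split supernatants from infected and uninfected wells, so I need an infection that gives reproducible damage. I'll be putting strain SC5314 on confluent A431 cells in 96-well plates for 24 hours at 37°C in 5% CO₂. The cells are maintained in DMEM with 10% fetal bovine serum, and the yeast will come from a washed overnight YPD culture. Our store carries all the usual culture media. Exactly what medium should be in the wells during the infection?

The lactate dehydrogenase (LDH) to be measured starts inside A431 cells, under medium containing 10% serum. Serum brings its own LDH, in amounts that vary by lot. Subtracting a blank would remove the average contribution but would not recover the lost working range, so the kits would partly be ranked on their tolerance of background. The growth medium therefore needs to be rinsed away.

Next the washed yeast must germinate and invade. Serum induces hyphae, but SC5314 also filaments readily in DMEM at 37°C in 5% CO₂, so damage does not depend on it. Confluent A431 cells should tolerate a day without serum, and the uninfected wells account for spontaneous leakage. An acidic vaginal simulant would suppress hyphae and stress the monolayer, which does nothing for a kit comparison. YPD carryover is negligible after washing.

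Once released, LDH waits in the medium until harvest. Strong acidification could cost activity, but DMEM's bicarbonate provides substantial buffering. Some decay is possible, although splitting each supernatant gives all three kits the same loss. Enzyme in surviving cells stays behind, as intended, and the fungus contributes essentially no comparable activity.

Finally, the medium enters the detection reaction along with the enzyme. These kits generally follow the oxidation of lactate to pyruvate, so added pyruvate can slow the reaction, while phenol red adds absorbance near common colorimetric wavelengths. Either could affect the kits unequally, neither is needed for infection, and DMEM without them is a stock item.

Use serum-free, high-glucose DMEM (4.5 g/L) without phenol red or sodium pyruvate, containing 4 mM L-glutamine and the standard 3.7 g/L sodium bicarbonate. Rinse the monolayers once with it, and use it for both the yeast suspension and the uninfected wells. I am confident this will support reproducible damage at 24 hours.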